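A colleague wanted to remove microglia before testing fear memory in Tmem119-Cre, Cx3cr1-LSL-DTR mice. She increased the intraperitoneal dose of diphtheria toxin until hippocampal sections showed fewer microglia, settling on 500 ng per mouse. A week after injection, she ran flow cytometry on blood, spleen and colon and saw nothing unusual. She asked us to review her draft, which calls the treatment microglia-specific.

The claim is premature because she never examined lung. Adult lung interstitial macrophages actively express both Tmem119 and Cx3cr1, and in this cross roughly a tenth of her dose removes them. They recover within about a week after that low dose, so late sampling can also hide the loss. She should choose tissues from body-wide expression of both genes, then test 0, 50, 150 and 500 ng. On days 1, 3 and 7, she should count microglia and interstitial macrophages, keeping the abundant alveolar macrophages separate. Peripheral cells can vanish before the brain responds.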